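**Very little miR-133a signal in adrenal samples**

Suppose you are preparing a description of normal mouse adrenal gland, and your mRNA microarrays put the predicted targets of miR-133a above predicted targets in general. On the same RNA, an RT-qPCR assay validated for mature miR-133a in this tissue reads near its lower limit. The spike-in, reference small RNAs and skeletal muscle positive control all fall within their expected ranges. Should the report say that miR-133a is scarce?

Marking this result "inconclusive" in a hurry would throw away a sound measurement. There is reason to object when raised targets are the whole case for scarcity. Across mouse tissues on microarrays, microRNAs with elevated target sets are not detectably less abundant than those whose target sets sit at background. An mRNA profile alone would therefore not support the sentence you want to write.

Here, however, the microRNA itself is measured with a validated assay. That reading does not depend on target predictions or on how one group of genes compares with another. The spike-in and reference RNAs show that sample preparation and amplification worked, and the muscle control shows that the assay finds miR-133a where it is plentiful. A low value under these conditions indicates scarcity.

There is no fault to fix and no further experiment to run. Normalize to the reference small RNAs as you normally would, and give the value alongside the assay's lower limit. State that miR-133a is scarce in these adrenal samples, citing the RT-qPCR as your evidence.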